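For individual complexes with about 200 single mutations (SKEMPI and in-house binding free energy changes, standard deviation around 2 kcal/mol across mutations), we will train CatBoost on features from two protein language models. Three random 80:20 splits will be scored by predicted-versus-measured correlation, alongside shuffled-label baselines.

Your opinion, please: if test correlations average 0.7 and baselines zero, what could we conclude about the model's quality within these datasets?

It is worth checking first how much room measurement error leaves for a good score. Binding free energy changes typically carry errors of roughly 0.5 kcal/mol, perhaps approaching 1 when methods and laboratories are mixed. Your observed variance is about 4 in squared units, so those errors would account for about 6–25% of it. A perfect predictor could then reach correlations of roughly 0.97 to 0.87. Pulling the ceiling down to 0.7 would require errors near 1.4 kcal/mol, which is unlikely for ordinary affinity measurements. Noise therefore trims your score modestly without dominating it, and independent random error would not create a held-out correlation.

The other consideration is that random splits often put different substitutions at the same residue into both training and test sets. Some of the performance, possibly a large share, may come from learning which positions are sensitive, and shuffling labels destroys that information too. For predicting further mutations drawn from these same datasets, this is legitimate signal. It would matter if you claimed performance at unseen positions, or credited the language model features specifically, which would call for position-held-out splits or a position-mean baseline, respectively.

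You could conclude that the model has real, moderately strong predictive ability for held-out mutations within these complexes. A Pearson correlation of 0.7 corresponds to about half the measured variance, or a residual error of roughly 1.4 kcal/mol if predictions are well calibrated. That is useful for prioritizing mutations, though too coarse to resolve small energy differences, and most of the remaining error probably belongs to the model. With about 40 mutations per test set, treat 0.7 as approximate, but the within-dataset conclusion stands.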